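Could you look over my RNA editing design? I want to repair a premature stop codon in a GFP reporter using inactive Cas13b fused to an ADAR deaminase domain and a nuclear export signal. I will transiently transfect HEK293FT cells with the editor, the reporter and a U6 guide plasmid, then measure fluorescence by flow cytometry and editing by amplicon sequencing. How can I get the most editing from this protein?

Pairing the editor with a U6 guide is standard, but it leaves cytosolic Cas13b underperforming, probably because most of the guide never leaves the nucleus. Expressing the guide from U1 roughly triples reporter editing with the same protein. Clone about 400 bp of human U1 promoter and begin the transcript with adenosine. Put your spacer and direct repeat in place of the snRNA body, leaving neither stem-loop 4 nor the Sm site. Retain the native downstream sequence and 3′ box. Make that swap before you spend time tuning anything else.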